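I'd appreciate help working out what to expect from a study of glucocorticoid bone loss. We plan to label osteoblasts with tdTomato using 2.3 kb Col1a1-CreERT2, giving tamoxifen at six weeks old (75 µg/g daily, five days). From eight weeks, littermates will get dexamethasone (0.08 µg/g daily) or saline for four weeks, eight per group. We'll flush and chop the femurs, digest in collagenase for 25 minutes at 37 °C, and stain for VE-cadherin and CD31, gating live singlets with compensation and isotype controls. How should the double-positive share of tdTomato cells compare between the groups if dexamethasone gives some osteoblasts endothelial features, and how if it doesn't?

Let's follow a red cell from labelling to the cytometer. Tamoxifen affects bone, but both groups receive it, and dosing ends about nine days before treatment. The reporter then stays on even if dexamethasone silences Col1a1. Could we also have labelled some genuine endothelium? The 2.3 kb promoter is largely restricted to osteoblasts and osteocytes in bone, labelled cells elsewhere are unlikely to reach our sample, and flushing removes most marrow. Any stray labelling precedes treatment, so it should give us a small, shared background.

Next we flush, chop and digest. We will lose some surface cells and leave most osteocytes in the matrix, so our denominator is the red cells we can release. Dexamethasone can shrink that pool by killing osteoblasts, raising the background share without any conversion. As a rough illustration, losing a third of them turns 1% into 1.5%, whereas reaching 5% would take an 80% loss with every double-positive cell spared. That matters for a slight rise but is unlikely to explain a severalfold one.

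Collagenase preparations can also trim surface proteins, and digestion can leave endothelial fragments stuck to red cells, which isotype controls won't reveal. Still, 25 minutes is a mild digestion that both markers normally survive, and the tdTomato-negative endothelium in each tube lets us check that. Flushing and singlet gating reduce contamination, and the remaining fragments would have to be much commoner after dexamethasone to create a large difference.

If dexamethasone gives some osteoblasts endothelial features, we expect a clearly higher double-positive share than the low saline baseline, though still a minority of red cells. If it doesn't, we expect low, similar shares, perhaps slightly raised by osteoblast loss. We should record counts per femur alongside percentages and image some sorted cells to confirm that the staining is their own. A rise would show marker acquisition, without yet establishing endothelial function.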